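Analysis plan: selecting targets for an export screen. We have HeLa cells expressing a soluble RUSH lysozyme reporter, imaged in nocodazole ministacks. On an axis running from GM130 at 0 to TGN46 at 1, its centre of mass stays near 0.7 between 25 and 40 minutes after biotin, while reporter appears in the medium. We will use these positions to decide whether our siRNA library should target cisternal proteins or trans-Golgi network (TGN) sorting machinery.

TGN targets will stay in, because 30% cis cargo plus 70% TGN cargo also averages 0.7. Before ordering, we will chase for at least 60 minutes, until the ER empties, and look for movement beyond galactosyltransferase. Immunogold electron microscopy at the plateau will test for separate cis and TGN pools. We will also immunoblot a furin-cleavable version, looking for mostly intact cellular protein and exclusively cleaved secreted protein. Agreement among all three will justify prioritising TGN machinery. Because findings differ between laboratories, we must verify the route in our own cells.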